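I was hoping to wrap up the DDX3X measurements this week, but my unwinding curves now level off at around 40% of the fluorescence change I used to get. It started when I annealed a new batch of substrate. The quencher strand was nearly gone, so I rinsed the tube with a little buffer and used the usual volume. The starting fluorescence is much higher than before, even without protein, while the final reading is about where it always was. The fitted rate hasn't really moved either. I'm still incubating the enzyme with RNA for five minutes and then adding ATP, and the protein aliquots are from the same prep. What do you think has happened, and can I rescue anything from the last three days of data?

Rinsing almost certainly diluted the quencher strand, leaving roughly 60% of your fluorescent strand unpaired. That explains the higher start, unchanged endpoint and similar rate.

To confirm, reanneal a little substrate with extra quencher, which should bring the starting fluorescence down. Order more today and repair the batch with about a 1.2-fold total excess. Meanwhile, a native gel should show the free strand.

Your rates are probably usable, provided DDX3X was in good excess over RNA. Fit with a floating baseline and amplitude, and repeat one or two key conditions with good substrate, including your lowest enzyme concentration, where free RNA competes most. If they agree, keep the three days of rate constants, but repeat anything that depends on absolute amplitude or duplex concentration.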